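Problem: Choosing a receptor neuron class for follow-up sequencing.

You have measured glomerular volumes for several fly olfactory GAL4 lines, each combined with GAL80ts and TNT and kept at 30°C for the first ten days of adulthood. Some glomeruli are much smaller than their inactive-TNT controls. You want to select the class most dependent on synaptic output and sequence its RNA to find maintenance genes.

Action: Repeat the measurement before ranking. Strong TNT expression can damage young axons, so the greatest shrinkage may lead you to sequence an injury response. Inactive controls cannot exclude this. Keep flies at 17°C through roughly adult day eight, then induce for about four days at 27.5°C. This schedule is only a starting point drawn from one neuron class. For each driver, inspect axons blind for beading, breaks and loss, and find the weakest induction that blocks projection neuron odor responses. Rank the classes from raw volumes against matched controls under those conditions.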